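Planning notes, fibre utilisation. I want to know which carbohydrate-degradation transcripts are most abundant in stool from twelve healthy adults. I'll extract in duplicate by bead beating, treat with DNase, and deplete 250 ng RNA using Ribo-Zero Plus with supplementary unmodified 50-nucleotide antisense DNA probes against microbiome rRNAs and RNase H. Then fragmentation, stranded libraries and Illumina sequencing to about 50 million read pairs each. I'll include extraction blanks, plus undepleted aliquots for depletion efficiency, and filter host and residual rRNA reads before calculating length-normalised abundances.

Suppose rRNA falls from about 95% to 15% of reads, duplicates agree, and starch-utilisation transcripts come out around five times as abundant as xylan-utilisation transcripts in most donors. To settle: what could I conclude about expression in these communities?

I could conclude that starch-utilisation transcripts are roughly five times as abundant as xylan-utilisation transcripts in most of these stool communities. This is community-level expression, reflecting both how common the organisms are and how strongly they transcribe those genes.

Could off-target depletion have created the gap? RNase H cuts where a probe pairs with RNA, so an occasional message with an rRNA-like stretch may be lost. However, each category pools many different genes from many organisms. To produce a fivefold difference, the probes would have to remove about 80% of xylan transcripts while sparing starch transcripts, which is implausible. I'll keep the protocol and report the ratio for each donor.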